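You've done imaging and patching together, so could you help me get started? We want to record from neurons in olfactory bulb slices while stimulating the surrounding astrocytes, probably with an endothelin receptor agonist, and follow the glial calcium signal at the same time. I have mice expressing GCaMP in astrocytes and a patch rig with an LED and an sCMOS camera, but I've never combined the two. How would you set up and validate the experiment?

I'd get the astrocyte response working alone, then add patching. Use 470 nm excitation with a GFP filter set, starting at 2 to 5 frames per second, 50 to 100 ms exposures, 4 × 4 binning and minimal light. Trigger the camera and LED from your digitizer and record the exposure output alongside the electrophysiology, so everything shares one clock.

Take five minutes of baseline, then apply 50 to 200 pM endothelin-1 for a few minutes and measure background-subtracted ΔF/F. Nanomolar doses can constrict vessels even in slices, destabilizing recordings and mimicking inhibition. The limit in the bulb is uncertain, so image a nearby vessel and use the highest dose that leaves it unchanged. Plan on one application per slice, since it washes out poorly and responses desensitize. ATP at 100 µM is a useful positive control.

Next, patch mitral cells with a red dye such as 20 µM Alexa 594, so you can image astrocytes around the glomerulus containing the tuft. Start at -70 mV, following holding current, synaptic events and series resistance. Check for LED switching artifacts with the pipette in the bath, and use continuous dim light if they intrude.

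Validate with vehicle, the ETB antagonist BQ-788 (1 µM), and TTX to see whether the glial signal needs spiking. Antagonists also block vascular receptors, so they can't exclude a vessel artifact. Try the ETB agonist IRL-1620 if movement is troublesome, with the same vessel check.

Calcium rising first won't prove that astrocytes drive the neuron. For that, suppress their signal with astrocyte-targeted CalEx. An astrocytic Gq DREADD is the better stimulus if selectivity matters more than endothelin itself, or if astrocytes respond only at constricting doses.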